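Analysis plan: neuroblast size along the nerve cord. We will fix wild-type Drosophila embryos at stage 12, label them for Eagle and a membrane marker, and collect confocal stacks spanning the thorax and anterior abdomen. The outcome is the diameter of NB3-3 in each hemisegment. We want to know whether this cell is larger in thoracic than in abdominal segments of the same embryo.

Cell identity will be assigned with Msh and Engrailed co-stains before measurement. We expect five Eagle-positive neuroblasts per thoracic hemisegment and four per abdominal hemisegment, including the NB6-4 glioblast. The additional thoracic cell, provisionally NB3-4, expresses Msh and occupies NB3-3's expected position, so selecting by location would measure the wrong cell. After excluding the Engrailed-positive pair, we will score the Msh-negative cell as NB3-3. In the thorax, it lies immediately lateral to NB3-4. Because evidence for the fifth cell is limited, we will report how often hand scoring finds all five.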